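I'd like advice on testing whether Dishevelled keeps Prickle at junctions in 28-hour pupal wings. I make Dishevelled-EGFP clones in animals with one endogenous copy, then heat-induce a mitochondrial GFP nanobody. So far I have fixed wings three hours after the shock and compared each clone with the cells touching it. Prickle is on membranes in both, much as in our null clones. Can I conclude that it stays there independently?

You cannot yet. Abruptly capturing tagged Dishevelled can dislodge Prickle despite the endogenous protein, an effect that nulls can lack. Prickle may regain membranes within an hour, so your sample could be too late.

Fix as soon as a 90 to 120 minute shock at 38°C ends, then hourly, alongside heat-only controls. Release can spread distally into untagged cells, which compromises your reference. Measure cytoplasmic Prickle cell by cell outward on both sides, and take your reference where the profile reaches baseline. Score polarity separately, because returning Prickle may be unpolarized.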